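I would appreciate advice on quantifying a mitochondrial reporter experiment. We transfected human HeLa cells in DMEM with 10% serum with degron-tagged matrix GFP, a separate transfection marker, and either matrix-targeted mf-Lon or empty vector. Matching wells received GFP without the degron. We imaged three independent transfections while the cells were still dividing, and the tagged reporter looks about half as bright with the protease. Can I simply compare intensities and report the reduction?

Yes, the ordinary comparison is appropriate. Culture conditions cause false negatives with this protease in ade2 yeast, where degradation appears only after adenine runs low and growth slows. Your cells are human, and mf-Lon can deplete a reporter in human cells without adenine withdrawal. Keep your medium and use the images you have.

Select cells by the transfection marker, since selecting on GFP would exclude those with the greatest loss. Using unsaturated images taken at identical settings, subtract background and measure GFP per cell. For each transfection, calculate the fractional loss as 1 − (median GFP with protease ÷ median GFP with empty vector).

Repeat that calculation for the reporter without the degron. If it stays steady while the tagged version falls, the loss is degron-dependent. If both fall, look for a general effect on expression or cell health. Treat each transfection as one replicate, and show all three values with their mean.

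Partial loss, very roughly half, is normal in transfected human cells, so the remaining fluorescence gives you no reason to redesign the experiment.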